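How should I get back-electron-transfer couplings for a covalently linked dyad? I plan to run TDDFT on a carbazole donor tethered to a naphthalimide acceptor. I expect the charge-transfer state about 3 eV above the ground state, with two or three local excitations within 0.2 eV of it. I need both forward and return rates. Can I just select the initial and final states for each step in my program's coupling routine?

Each state that TDDFT gives you can be a mixture of several neutral and charge-transfer (CT) configurations, so two selected states may not contain everything needed to untangle them.

In a donor–buckybowl complex with crowding like yours, two-state fragment charge difference (FCD) puts some recombination couplings around 30 to 100 times above multistate FCD, even across a 3 eV gap. Mixing with the omitted neighbors probably drives the two-state numbers up. Forward couplings shift much less, so they cannot validate your return rate. Not every lab finds the same behavior, so run this comparison on your dyad.

1. From one calculation, collect the ground state and every low-lying local and CT state. Define donor and acceptor fragments, keeping the linker assignment fixed.

2. Build Δq, the donor-minus-acceptor charge matrix, including the off-diagonal elements from transition densities.

3. For each pair of interest, evaluate the two-state coupling, |V| = |ΔE Δq₁₂| / √[(Δq₁₁ − Δq₂₂)² + 4Δq₁₂²]. Notice that a wide gap amplifies any error in Δq₁₂.

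4. For multistate FCD, diagonalize the whole Δq matrix. Put eigenvectors with eigenvalues near 0 in the neutral block, and those near +2 or −2 in CT blocks.

5. Rotate the diagonal matrix of state energies into that basis, then rediagonalize inside each block. The elements linking CT states to the lowest neutral state are your return couplings. Those linking them to the other neutral states are your forward couplings.

6. Repeat the multistate calculation with a few higher states to see whether its values hold steady.

7. Compare all three sets state by state, including the nearly pure CT states. Square the coupling ratios to get rate ratios.

Use the pairwise values wherever they hold up. A mismatch won't tell you which scheme is right, so in that case show the rates from all three treatments and carry the multistate return rate forward for your dyad.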